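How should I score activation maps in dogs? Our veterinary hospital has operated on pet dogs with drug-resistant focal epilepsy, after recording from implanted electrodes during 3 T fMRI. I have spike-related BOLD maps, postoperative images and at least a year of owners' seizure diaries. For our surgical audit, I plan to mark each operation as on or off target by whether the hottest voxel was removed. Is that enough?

Your off-target group needs splitting. Implanted contacts weaken nearby signal, over roughly 1.75 cm in human scans at 3 T, so the real focus may appear as a lesser cluster. Removing it could help the dog while leaving the hottest voxel intact.

Threshold positive responses at z > 3.1 and cluster P < 0.01. Keep maps where 0.0813·z1 + 0.6135·(z1 − z2) > 1, with z1 and z2 the two strongest cluster peaks. After registering the cavity, score a clear hit when the top peak is inside it, and a clear miss only when no significant cluster was removed. Compare good and poor outcomes between those two groups with Fisher's exact test.

List separately the dogs in which only a weaker cluster, or just the edge of the main one, was removed, and call them indeterminate.

The human evidence is slim and varies between labs, and its cutoffs may not suit a smaller brain. Measure your own signal voids, try other thresholds, and see whether pooling the intermediate cases worsens agreement with the diaries.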